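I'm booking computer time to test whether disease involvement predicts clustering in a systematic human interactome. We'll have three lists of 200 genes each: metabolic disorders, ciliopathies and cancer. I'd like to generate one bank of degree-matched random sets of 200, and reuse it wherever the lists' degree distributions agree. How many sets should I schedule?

Unequal list sizes would be the usual objection to sharing a bank, but yours are all the same.

The number matters less than the fact that each list has its own mix of another trait that affects the score. More sampling only makes the resulting bias more precise. In learning tasks, people with strong habits keep choosing a formerly rewarded option and get scored as explorers, however many late trials are collected.

Your equivalent of habit is function. Metabolism is sparse and ciliary complexes are likely to be dense, so a shared bank could give those lists opposite "disease signatures" that only reflect their jobs.

Schedule 1,000 function-matched non-disease sets per list, making 3,000, plus unmatched sets to report alongside. Neither systematic screening nor degree matching removes the topology that comes with function. As genes have several annotations, each set needs its own swapping run: start at random, and accept replacements only when they reduce the summed squared differences in broad term counts. About 10,000 proposals usually suffice, but book for up to 100,000 per set and confirm that the mismatch levels off.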